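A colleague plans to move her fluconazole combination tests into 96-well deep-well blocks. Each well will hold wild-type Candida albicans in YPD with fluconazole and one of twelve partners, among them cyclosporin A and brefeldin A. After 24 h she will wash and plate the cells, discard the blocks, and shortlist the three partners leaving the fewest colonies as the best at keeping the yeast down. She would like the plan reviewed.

The blocks are fine, but she would be discarding them two days too soon. A partner can kill well at first and then lose control of the culture. With fluconazole, cyclosporin A and brefeldin A look alike after one day, yet by the third the cyclosporin cultures are multiplying while the brefeldin cultures remain suppressed. Her shortlist would miss that difference. She should plate at 0, 24, 48 and 72 h, including wells that look clear, report first-day killing separately, and shortlist the partners with the lowest viable counts at 72 h.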